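After long, high-dose kifunensine treatment, an overexpressed ER glycoprotein with slow signal sequence cleavage can migrate more slowly than its control even once its N-glycans are removed. Anyone who reads the shift simply as retained mannose then misses another change in the protein. Mobility alone does not identify a modification, and a gap that survives complete N-glycan removal cannot be due only to mannose on those glycans.

The cause of the remaining shift is unknown. Kifunensine may delay signal sequence cleavage, so that a larger, uncleaved form accumulates. Alternatively, the protein may gain a modification that PNGase F does not remove. Either way, retained mannose may still contribute to the shift before digestion.

The effect is known qualitatively for FLAG-tagged human EDEM1 in 293 EBNA cells given 150 μM kifunensine for 16 hours. It shouldn't be assumed for endogenous protein or milder treatment, and for other glycoproteins retained mannose remains the first expectation. Still, include a digest whenever your conclusion depends on what the shift means, especially if signal cleavage is inefficient.

Run denatured vehicle and kifunensine lysates, each with and without PNGase F, on one gel, following the manufacturer's digestion protocol. Place the digested lanes side by side with similar amounts of target protein. One digest and two extra lanes reveal whether N-glycans account for the gap. If it persists, repeat with more enzyme or a longer digestion.

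If a persistent gap matters, carbonate extraction is a workable test for the membrane anchoring that an uncleaved signal sequence could provide. Compare vehicle and treated cells, since the anchored form can predominate even without the drug. Incubate microsomes in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice. Spin over a 0.3 M sucrose cushion at 52,000 rpm in an S55A2 rotor for 15 minutes, using calreticulin as the soluble marker and calnexin as the membrane marker. Aggregates can also pellet, so check detergent solubility separately. Extraction does not identify the N-terminus, and N-terminal mass spectrometry is the first thing to try for that.

Finding more Man9 among released glycans establishes mannose retention, but not that it explains the whole shift. If you only need to know whether total protein rises, quantify all forms together and skip the digest. Otherwise, let the digested lanes decide. If the bands co-migrate, the usual reading is right, so attribute the shift to N-glycans and stop. If they stay apart after complete digestion, report that N-glycan mannose alone does not explain the shift, and name the signal sequence as the cause only with direct evidence.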